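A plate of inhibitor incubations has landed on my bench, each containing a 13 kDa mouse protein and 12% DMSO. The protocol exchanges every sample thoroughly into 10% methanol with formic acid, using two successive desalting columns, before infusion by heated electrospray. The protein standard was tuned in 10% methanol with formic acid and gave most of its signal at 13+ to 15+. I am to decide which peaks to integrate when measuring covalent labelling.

A charge envelope reflects the solvent from which the protein is actually sprayed. When roughly 5–15% DMSO reaches a heated source, it can lower charge even after acid unfolding, although reports vary and a matched control is the way to check. Here, desalting removes the DMSO beforehand, so my samples and the standard spray from the same solvent. I will integrate 13+ to 15+ as usual, placing windows at m/z = M/z + 1.007 for the average masses of the labelled and unlabelled protein, and glance at the first spectrum as routine.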